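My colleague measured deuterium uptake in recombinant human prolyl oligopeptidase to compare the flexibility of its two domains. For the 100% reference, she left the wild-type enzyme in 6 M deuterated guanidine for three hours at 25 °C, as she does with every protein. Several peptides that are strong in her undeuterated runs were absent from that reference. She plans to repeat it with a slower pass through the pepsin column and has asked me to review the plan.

Changing the digestion will not help if those sequences were cut before the quench. Prolyl oligopeptidase can cleave itself in 6 M guanidine, despite normally accepting only short substrates. She should see whether the absent peptides contain proline or alanine, after which it cuts, and remake the reference as a pair.

One aliquot should receive a tight-binding active-site inhibitor before any denaturant. A 13-fold molar excess for 30 minutes at 25 °C is only a starting point, so she must assay the remaining activity. The second aliquot should receive just solvent, because covalent inhibition can move the catalytic peptide from its expected mass. Both then go through her guanidine incubation, with reductant and the labeling deuterium fraction, followed by her normal analysis.

Support for this explanation is only qualitative, but the pair tests it. Rescue by inhibitor indicates self-cleavage, while loss in both suggests incomplete inhibition, aggregation or altered digestion.

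She can then divide each peptide's mass gain by its gain in the reference and multiply by 100. Rescued peptides use the inhibited aliquot, and a surviving catalytic peptide uses the uninhibited one.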